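Coatings of charged polymer and molybdenum disulfide are meant to make a porous membrane filter more selectively. A fresh coating can float off in water, probably through poor contact with its support, so it is warmed briefly before immersion. Any deposited layer needs securing against the liquids that come next.

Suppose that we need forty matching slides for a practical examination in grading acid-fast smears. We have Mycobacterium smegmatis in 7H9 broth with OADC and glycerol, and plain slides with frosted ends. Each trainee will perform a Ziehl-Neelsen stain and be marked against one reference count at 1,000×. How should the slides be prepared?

These slides must still match after washing, which strips poorly bonded layers however evenly they were applied. The smear is our coating, the glass its support, and the trainee's rinses the water bath. Lost cells would lower the counts, and competent trainees could be marked down.

Warmth helps the membrane, but it holds these smears poorly, even with the albumin in OADC. Heat must be followed by UV-C, which makes that albumin bind the smear to the glass.

1. Spread 30–50 µL of well-mixed culture over a 1 cm circle, and air-dry completely. Include slides of uninoculated medium.
2. Heat at 65°C for 2 hours.
3. Expose uncovered, smear upward, for 10 minutes in a crosslinker at about 3.5 mW/cm², or at least 4 hours under a closed cabinet's germicidal lamp. Do not assume that this kills the cells.
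4. Before making all forty, stain and count a triplicate exposure series with paper-shielded controls. Use the shortest exposure that leaves plenty of well-stained bacilli.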